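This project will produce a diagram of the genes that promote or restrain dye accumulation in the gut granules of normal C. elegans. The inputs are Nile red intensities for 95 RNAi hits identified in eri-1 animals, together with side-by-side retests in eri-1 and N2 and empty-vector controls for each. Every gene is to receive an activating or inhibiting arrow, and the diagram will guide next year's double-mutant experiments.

Each intensity reflects how far a gene was depleted and in which tissues. Both can differ between eri-1 and N2, so although many effects will merely weaken in N2, a few may point strongly the other way. Copying the screen's signs or averaging the strains would give those genes wrong or missing arrows.

We will therefore classify genes before drawing anything. Effects will be log2(knockdown / strain-matched empty vector), tested two-sided and plotted strain against strain with identity and zero lines. Genes will be recorded as retained, weakened, unresolved or reversed, with the last requiring confidence intervals on opposite sides of zero.

Retained and weakened genes will receive provisional arrows, while unresolved genes will stay unsigned. Reversed genes will be repeated independently and inspected for arrest, small size and gut damage. We will then dilute their RNAi bacteria with empty-vector bacteria in eri-1. Obtaining the N2 direction will implicate depth; otherwise we will compare intestinal with neuronal knockdown.

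Both explanations remain unproven, and eri-1 physiology could contribute. A reversed gene will enter the double-mutant plan only after an allele or tissue-specific rescue supports its arrow.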